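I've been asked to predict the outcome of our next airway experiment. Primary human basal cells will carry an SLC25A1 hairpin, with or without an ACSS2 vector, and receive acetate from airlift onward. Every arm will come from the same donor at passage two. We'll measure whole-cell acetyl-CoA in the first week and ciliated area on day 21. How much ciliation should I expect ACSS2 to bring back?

Donor and passage differences would normally bother me, but all the arms share both. The shakier step is expecting a detour around a blocked pathway to deliver its product to the same destination. Cells probably keep functionally distinct stocks of a metabolite according to how it was made, and a lysate adds them all together.

So my early measurement could look like success while the chromatin at ciliary genes still lacks its supply from citrate and ACLY. I might then decide that acetyl-CoA is irrelevant. The pool idea alone would predict only a failed rescue, but in this system the known result goes further: ACSS2 raises the total, and with acetate it pushes ciliation below the knockdown's. Overexpression itself may contribute.

I'll predict no recovery and probably further loss, with the size to be measured. For an arm that can recover, I'll ask for SLC13A5, which these cells barely express, with and without citrate. I'll verify that intracellular citrate goes up, and expect a partial return of ciliated area only where transporter and citrate are both present.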